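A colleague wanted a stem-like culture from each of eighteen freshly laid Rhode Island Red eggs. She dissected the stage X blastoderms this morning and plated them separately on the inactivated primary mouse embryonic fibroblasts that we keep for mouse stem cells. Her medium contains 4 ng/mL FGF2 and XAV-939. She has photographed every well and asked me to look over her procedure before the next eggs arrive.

The change that matters most is to replace the primary fibroblasts with the STO mouse fibroblast line. In this medium, chicken blastoderm cells mostly differentiate on primary feeders, so she should expect stem-like colonies from only about one embryo in ten. On STO, most embryos should give them. She should also add IWR-1 alongside XAV-939, although the pair will not rescue her present feeder.

For the next eggs, she should treat STO with 10 µg/mL mitomycin C for two hours, wash the cells and freeze aliquots. These go into 24-well plates coated with 0.1% gelatin a day before dissection. Each gently dissociated area pellucida gets its own well and daily medium changes. After two to three days, she can move colonies onto fresh STO with Accutase. Her FGF2 dose is right, and raising it would impair passaging.

The evidence comes from one laboratory and one breed, so she should first check colony formation with spare eggs. Even good cultures will probably last only several passages.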